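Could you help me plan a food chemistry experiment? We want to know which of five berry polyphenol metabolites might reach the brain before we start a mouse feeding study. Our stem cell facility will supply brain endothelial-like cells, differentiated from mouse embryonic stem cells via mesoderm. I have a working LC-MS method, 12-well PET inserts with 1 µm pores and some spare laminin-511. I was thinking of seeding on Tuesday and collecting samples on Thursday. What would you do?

Move sampling to the next Tuesday or Wednesday. A two-day wait suits many human stem-cell models, but your cells need about a week to seal. Earlier sampling risks leakage that makes all five metabolites look permeable and alike.

1. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Although brain endothelium secretes laminin-511, expect less than half the resistance on it.
2. On day 0, seed strained cells at 1 × 10⁶/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Underneath, use equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 at seeding.
4. Replace the medium every day. Keep the retinoic acid, since resistance otherwise stalls at about 100 Ω·cm² or less.
5. Follow transendothelial electrical resistance, calculated as (reading − blank) × area. Around 140 Ω·cm² on day 3 is normal, so keep those cultures. Expect 350–400 by day 7.
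6. Run transport once your readings level off, within days 5–10, and reserve LC-MS time afterwards. Accept inserts at 300 Ω·cm² or above. That cutoff comes from antibody work, so verify it for your metabolites with a similarly sized, non-transported control.
7. Calculate Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank, using cell-free inserts for Pblank. Sodium fluorescein should give a Pe near 2 × 10⁻⁵ cm/min, whereas values approaching 10⁻³ indicate a leaky layer.

This guidance rests on one cell line in one laboratory. If your facility's line is untested, first run a resistance time course, trying laminin-211 as an alternative coating. The cells are also partly epithelial in character, so confirm the ranking in your mice.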